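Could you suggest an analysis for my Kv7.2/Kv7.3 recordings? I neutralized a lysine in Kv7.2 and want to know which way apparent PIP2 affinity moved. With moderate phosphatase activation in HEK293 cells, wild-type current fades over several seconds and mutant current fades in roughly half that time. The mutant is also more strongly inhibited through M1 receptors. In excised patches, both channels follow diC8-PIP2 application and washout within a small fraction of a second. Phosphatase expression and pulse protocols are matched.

Go ahead with the decay comparison. Depletion can misrank channels when a mutation makes them respond sluggishly to changing PIP2, so that timing no longer reflects how much they need. Your patches show that both channels respond far faster than the whole-cell current fades, which means they are tracking the falling lipid level.

Normalize each trace to the start of the depleting pulse, measure its half-time and compare constructs with a confidence interval, treating cells as replicates. Report reliably earlier decay as lower apparent PIP2 affinity. The stronger M1 inhibition fits that interpretation.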